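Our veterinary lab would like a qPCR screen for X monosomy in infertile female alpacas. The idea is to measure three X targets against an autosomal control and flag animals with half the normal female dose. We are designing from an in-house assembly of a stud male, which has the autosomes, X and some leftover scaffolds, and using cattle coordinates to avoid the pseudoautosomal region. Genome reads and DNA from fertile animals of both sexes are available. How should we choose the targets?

Choose them by measured dosage in your fertile animals. The stud had a Y, and long stretches of it, even megabases, may have been joined to his X or autosomes. A target there would be missing from healthy females. Cattle coordinates would give no warning, and may also misplace the alpaca pseudoautosomal boundary.

Start with reads from about three animals per sex, for which 12–18-fold coverage should do. Express each animal's depth relative to its own autosomes, and leave uncovered positions in as zeros.

Next, draw female and male profiles along all chromosomes, enlarging the windows until the autosomes give a steady ratio. This local view matters most, because a whole-X average conceals an embedded block. Take one mean per leftover scaffold, ignoring any with only a few usable sites.

Score each window as S = 1 − (mean female depth / mean male depth). Values below −0.5 suggest X-specific sequence, and those between −0.5 and 0.5 suggest two copies in both sexes. Values over about 0.7, where female depth is under 30% of male depth, mark possible Y. Tune these limits to your histogram, using Sry, located by homology, as a positive control. Make no call on intermediate windows. A sizeable minority of Y fragments can miss the cutoff.

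For each possible Y block, verify that every male has reads and every female has far fewer, then confirm it with male-specific PCR. Exclude these blocks from the design. How often assemblies contain them is poorly known, so yours needs its own check.

Finally, put your three targets where S is near −1 and your control in an autosomal region near 0. Validate the primers on fertile animals, as they may pick up related copies elsewhere. With ideal efficiency, normal females should cross threshold one normalised cycle before males, while a non-mosaic female with one X should match the males.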